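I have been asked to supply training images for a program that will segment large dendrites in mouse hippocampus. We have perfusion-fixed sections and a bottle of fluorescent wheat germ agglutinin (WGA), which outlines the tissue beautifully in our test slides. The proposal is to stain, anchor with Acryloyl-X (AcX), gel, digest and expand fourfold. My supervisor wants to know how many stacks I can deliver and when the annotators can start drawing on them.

My schedule depends on there being outlines to annotate, and those test slides cannot promise any. AcX attaches proteins to the gel through amines. WGA has few lysines, so much of it apparently goes unanchored and washes away. Expanded brightness is the original multiplied by R/E³, where R is the fraction retained and E is the linear expansion. I know that E³ is 64, but I do not know R, and the usual half for antibodies does not apply.

I will therefore copy the pattern onto a protein that carries its own anchors, treating these amounts as unvalidated starting points.

1. I will permeabilize mildly, stain with biotinylated WGA at 5–20 µg/mL at least overnight, and wash thoroughly.
2. Before gelation, I will apply acrylamide-modified streptavidin at 10–20 µg/mL overnight and wash. It copolymerizes, so the pattern survives even if the lectin leaves. My buffers must contain no free biotin, which would occupy the readout sites.
3. I will anchor the tissue with AcX, gel and digest.
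4. I will wash out the protease, add a biotin-coupled fluorophore at about 1 µM overnight, wash and expand. This late addition spares the dye from polymerization damage.

The evidence for loss is qualitative and labs report mixed results, so my pilot will include a directly labeled section. Its integrated, background-subtracted signal after expansion, divided by that before, gives R if I match the anatomical volume and settings. A section without WGA will reveal endogenous biotin and nonspecific binding.

Labeling may reach only a few tens of micrometers inward, so I will check depth. A dim center calls for thinner sections or longer incubations, while overall dimness calls for trying shorter digestion.

I will quote a stack count once the expanded pilot gives me exposures. The annotators should expect major dendrites, somewhat sparser labeling than on the slides, and no reliable view of the finest axons.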